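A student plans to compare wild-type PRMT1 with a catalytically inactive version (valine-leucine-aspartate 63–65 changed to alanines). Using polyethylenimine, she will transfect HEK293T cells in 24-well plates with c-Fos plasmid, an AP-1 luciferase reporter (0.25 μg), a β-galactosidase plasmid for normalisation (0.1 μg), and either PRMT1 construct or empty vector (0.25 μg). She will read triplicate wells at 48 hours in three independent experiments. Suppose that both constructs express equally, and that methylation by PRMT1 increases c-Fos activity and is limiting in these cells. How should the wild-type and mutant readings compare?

If I imagine this giving a misleading answer despite good controls, my first suspect is the mutant losing c-Fos binding as well as catalysis, which equal expression wouldn't reveal. The substitutions lie in the motif that binds S-adenosylmethionine, so their direct effect should be on methyl transfer, although some structural disturbance is possible. Either way, the mutant fails to methylate c-Fos. Lost binding would mislead only if binding alone supplied much of the activation, and here methylation is given as both activating and limiting. It doesn't change the predicted order.

Next I think about endogenous PRMT1. The enzyme works as dimers and larger assemblies, so inactive subunits could interfere with it or occupy substrate. That might push the mutant below empty vector, but it would widen the gap from wild type, and the empty-vector wells would show it.

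Finally, PRMT1 might stimulate the promoter driving β-galactosidase, hiding activation in the ratio while looking like better transfection. To erase the result, that stimulation would have to match the whole effect on the AP-1 reporter. With c-Fos overexpressed and its methylation limiting, I think that unlikely, and a consistent shift in raw β-galactosidase values would flag it.

I therefore expect wild-type PRMT1 to give higher normalised luciferase than the mutant. The mutant should sit near the c-Fos plus empty-vector level, or somewhat below it, with substantial signal remaining because c-Fos is still present and active. The comparison can go ahead as planned.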